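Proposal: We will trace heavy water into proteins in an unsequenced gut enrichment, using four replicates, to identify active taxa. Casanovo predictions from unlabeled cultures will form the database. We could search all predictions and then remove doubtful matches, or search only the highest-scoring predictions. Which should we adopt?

Review: The first option lets numerous poor candidates contend for assignments that each have one winner. Such crowds can hide a real match. A selective DNA-binding protein can look indiscriminate when random DNA abolishes its signal, possibly because abundance makes up for weak binding.

Your crowd consists of wrong same-mass sequences, with the added advantage of having been fitted to your spectra. They can outscore correct peptides, making active taxa look idle, and removing them later does not reinstate the losers.

Adopt the second option. Keep predictions scoring above 0.99, then search at a 1% false discovery rate. This can gain more correct labeled peptides than it discards. Repeat the whole search at neighbouring cutoffs, and choose the one giving the most replicated labeled peptides from plausible organisms.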